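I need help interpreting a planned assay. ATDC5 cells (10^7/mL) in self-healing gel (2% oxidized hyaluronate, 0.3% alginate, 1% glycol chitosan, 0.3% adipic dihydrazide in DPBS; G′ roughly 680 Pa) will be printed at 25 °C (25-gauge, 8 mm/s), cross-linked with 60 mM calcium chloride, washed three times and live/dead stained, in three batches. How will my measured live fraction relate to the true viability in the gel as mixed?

Let's follow the cells from mixing to imaging and ask what could change the live fraction. The needle is the obvious place, because enough shear can rupture membranes. A 25-gauge bore is about 0.26 mm, and if the gel flows at about the printing speed, we get a wall shear rate of roughly 250 per second, somewhat higher with shear thinning. Substantial killing during a brief passage generally takes stresses of several kilopascals or more. G′ does not give us the flow stress directly, but for a soft, 680 Pa gel with reversible bonds, a rough expectation is hundreds of pascals to about a kilopascal. Such gels also tend to yield near the wall and carry most cells in a gently sheared core. We would expect little damage.

Next we have the calcium bath. At 60 mM, calcium is well above physiological levels, but the salt contributes only about 160 to 180 mOsm per litre, and this is an ordinary concentration for setting alginate around cells. It would take prolonged soaking, beyond the usual few minutes, to make substantial killing likely.

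Could the washes raise the apparent viability by removing dead cells? That happens on culture plastic, but here both live and dead cells are trapped in a cross-linked network. Even to turn a true 85% into 90%, we would have to lose over a third of the dead cells selectively, which is unlikely.

We should therefore expect the measured live fraction to be close to the true viability in the gel as mixed, perhaps lower by a few percentage points as a rough allowance for printing and handling. With prompt staining and counts taken through the filament depth, the assay is a reasonable estimate as planned.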